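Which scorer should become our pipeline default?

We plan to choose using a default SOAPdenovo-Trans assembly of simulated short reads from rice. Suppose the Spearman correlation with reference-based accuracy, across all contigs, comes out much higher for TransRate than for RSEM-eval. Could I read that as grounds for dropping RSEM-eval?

Dropping it on that number would treat a conditional lead as a general one. In these assemblies, some accurate contigs get bottom scores, and removing the bottom group reverses the tools' ranking.

Plot scores against accuracy to locate that group, first trying TransRate's minimum and RSEM-eval at or below zero. Remove contigs flagged by either, and recalculate both correlations. Present these beside the originals, because filtering selects on the scores being judged. If the lead holds at a similar size, choose TransRate. Otherwise, keep both for now and document the dependence.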